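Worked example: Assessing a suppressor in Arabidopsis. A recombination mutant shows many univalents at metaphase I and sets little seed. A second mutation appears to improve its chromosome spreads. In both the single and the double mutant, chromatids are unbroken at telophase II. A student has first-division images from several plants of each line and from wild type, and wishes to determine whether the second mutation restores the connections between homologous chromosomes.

First-division images mislead when they are used to infer repair in a line that fragments its chromosomes, because damage can remain concealed until sisters separate at anaphase II. In this example, both lines are already known to be intact after that separation, and the question concerns connections between homologues. Ordinary metaphase I scoring is therefore appropriate. Count bivalents and univalent pairs in each cell, checking that they total five. Calculate mean bivalents per cell for each plant and compare genotypes, with plants as replicates. A rise towards five indicates restored connections.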